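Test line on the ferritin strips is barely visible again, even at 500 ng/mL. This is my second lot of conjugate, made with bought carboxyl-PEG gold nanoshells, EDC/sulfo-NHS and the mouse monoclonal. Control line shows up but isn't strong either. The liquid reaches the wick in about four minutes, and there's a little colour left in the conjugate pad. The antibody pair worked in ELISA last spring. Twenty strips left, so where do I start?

Start with the conjugate, since two weak lines suggest too little active antibody on the nanoshells. Your flow and release sound acceptable.

Spend four strips first, with their conjugate pads removed. Dip them in liquid conjugate, if you have some left, mixed with running buffer containing 0, 50 or 500 ng/mL ferritin, and run the fourth at 500 with triple the conjugate. Strong lines at the normal dose point to drying damage, so dry with 5 to 10% sucrose or trehalose. A stronger test line at 50 than 500 means a hook effect, so dilute the sample. If only the triple dose works, load more.

If both lines stay weak, remake the conjugate. Check the antibody stock for Tris, glycine, azide or BSA, which interfere with coupling. Desalting removes the first three, but BSA needs affinity purification. Activate with fresh EDC/sulfo-NHS for 30 minutes, wash, and immediately add about 20 to 30 µg antibody per mL of OD 20 particles in dilute phosphate, pH 7.4, for an hour.

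If the control then improves but the test line doesn't, try fresh ferritin and swap the antibodies' roles, since ELISA pairs can bind too slowly for lateral flow. Spotting capture antibody at 1 mg/mL on spare membrane will save your strips.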